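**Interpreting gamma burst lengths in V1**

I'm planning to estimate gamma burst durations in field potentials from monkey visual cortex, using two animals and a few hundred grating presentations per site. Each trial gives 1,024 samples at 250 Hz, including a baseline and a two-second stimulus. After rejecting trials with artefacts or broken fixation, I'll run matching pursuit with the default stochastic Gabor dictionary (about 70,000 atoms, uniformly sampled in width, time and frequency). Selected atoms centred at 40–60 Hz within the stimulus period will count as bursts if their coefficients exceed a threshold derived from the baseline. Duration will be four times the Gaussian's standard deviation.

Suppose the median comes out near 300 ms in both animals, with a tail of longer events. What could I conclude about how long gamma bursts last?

Spread across three parameters, 70,000 atoms is sparse. Uniform sampling of widths up to several seconds leaves only a few percent suited to brief bursts, and these must also match in time and frequency. Roughly, a 100 ms burst might have one good candidate or none, so a longer, better-placed atom can win. That could inflate both the median and the tail, equally in both monkeys.

Inject bursts of known duration into baseline recordings, and enlarge the dictionary, probably to millions of atoms, until those durations are recovered and your estimates stabilise. Until then, 300 ms describes the fitted atoms, and the actual bursts could be substantially shorter.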